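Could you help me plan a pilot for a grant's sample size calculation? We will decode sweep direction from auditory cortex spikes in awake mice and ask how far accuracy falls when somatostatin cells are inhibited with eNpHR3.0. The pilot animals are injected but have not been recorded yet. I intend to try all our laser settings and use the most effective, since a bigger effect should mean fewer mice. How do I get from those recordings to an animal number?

Change the calibration first, because your estimate depends on it. Near-complete silencing can extinguish sound responses and leave cortex permanently bursty. Decoding could then suffer in both conditions, giving you an effect size for an abnormal circuit.

1. Collect spontaneous activity and sweep responses before the laser is ever on.
2. Without sound, step brief pulses up from dim and keep the first setting that clearly increases population firing. Aim for 100 × (on − off)/off of 25–100%. Brightness itself is a poor measure of silencing.
3. Interleave trials, and recheck light-off rates, bursting, and responses after calibration and at the finish. The hazard is unquantified and not seen consistently across labs, so this check is your evidence. Replace persistently altered animals with unexposed ones, and report doing so.
4. Calculate each mouse's on-minus-off difference in cross-validated accuracy. With standard deviation s and smallest worthwhile difference d, n ≈ 7.85 × (s/d)² + 2 gives about 80% power at a two-sided 5% level.

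Budget for a partial effect, and try larger values of s because pilot estimates are noisy.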